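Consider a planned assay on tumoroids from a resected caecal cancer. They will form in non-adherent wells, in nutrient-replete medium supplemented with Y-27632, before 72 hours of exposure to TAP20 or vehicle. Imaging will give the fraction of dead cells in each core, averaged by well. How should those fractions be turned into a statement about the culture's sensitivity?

Each measured fraction, D, reflects both treatment and medium. Subtracting the background gives the response in a particular medium, m:

R(m) = D(drug, m) − D(vehicle, m).

Reading R = 0 as resistance assumes that the medium permits killing. Yet Y-27632 abolishes the core death TAP20 causes in floating patient colon spheres. Replication then only makes a misleading zero more precise. Because results differ between labs, you must measure the medium's influence yourself.

Two responses require four arms: spheres grown with and without Y-27632, each given vehicle or 5 µM TAP20. The subtraction also needs a sound baseline. Withdrawal can stall growth and itself conceal a response, so compare viability, growth and compaction between the vehicle arms.

If both responses are near zero, check TP53, verify blockade of starvation-induced ATF4 in monolayers, and run LoVo spheroids without Y-27632. Working controls justify reporting no killing at that dose and time.

If R(with) is near zero and the unsupplemented controls stall or die, report sensitivity as undetermined. If only R(without) shows killing, report both values and reject the label "resistant".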